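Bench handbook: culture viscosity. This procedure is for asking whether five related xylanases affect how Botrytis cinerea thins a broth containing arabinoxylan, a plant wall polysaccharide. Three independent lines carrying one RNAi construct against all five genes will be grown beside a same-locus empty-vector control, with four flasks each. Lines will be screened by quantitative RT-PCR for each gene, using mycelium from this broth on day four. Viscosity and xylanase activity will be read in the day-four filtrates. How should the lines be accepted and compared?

A knockdown screen can mislead when the phenotype is scored under other conditions. In B. cinerea, for example, two of five xylanase genes silenced in tomato-extract culture exceed wild-type expression in tomato leaves. Here, RNA and viscosity both come from the same broth on day four, so the screen already describes the fungus being scored.

1. Filter each flask and keep both fractions, so that every viscosity reading has matching RNA.
2. Amplify each target outside the RNAi fragments, so that construct RNA is not counted.
3. Subtract the mean quantification cycle of stable reference genes from each target's cycle to correct for RNA input. Subtract the control's corresponding difference to obtain ΔΔCq. With efficiencies near 100%, relative expression is 2^(−ΔΔCq).
4. Accept lines in which all five transcripts are reduced, judging each separately because an average can conceal a high one.
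5. Report the planned activity readings, since reduced transcripts can leave substantial enzyme activity.
6. Compare viscosity with the control and require independent lines to agree, which guards against quirks of one transformant. Proceed on this screen, with no additional growth condition.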